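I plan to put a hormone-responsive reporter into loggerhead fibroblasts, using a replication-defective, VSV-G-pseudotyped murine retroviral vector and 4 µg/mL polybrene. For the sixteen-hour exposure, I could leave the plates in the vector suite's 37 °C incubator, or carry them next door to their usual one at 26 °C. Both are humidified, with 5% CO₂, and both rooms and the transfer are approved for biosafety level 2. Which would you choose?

Containment is what most people would ask about, but your approvals cover either route.

What differs is whose native conditions you match, the tool's or the recipient's. We instinctively favour the recipient, yet a tool taken from a warm-blooded animal may do little work in cooler surroundings. Your mouse-derived vector is inefficient in these cells at 26 °C, probably because its enzymes need more heat. Taking the plates next door would leave you fewer reporter cells, and their faint total signal might pass for a weak hormone response.

Leave them in the suite. The best temperature for infecting these fibroblasts is higher than the one you grow them at, and they carry on dividing after 12–20 hours at 37 °C. As a rough guide only, hope to reach a third of them. Start at about 40% confluence, with equal parts filtered supernatant and complete medium, 2 mL per well of a six-well plate. When the sixteen hours are up, change the medium and move them to 26 °C for all further culture.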